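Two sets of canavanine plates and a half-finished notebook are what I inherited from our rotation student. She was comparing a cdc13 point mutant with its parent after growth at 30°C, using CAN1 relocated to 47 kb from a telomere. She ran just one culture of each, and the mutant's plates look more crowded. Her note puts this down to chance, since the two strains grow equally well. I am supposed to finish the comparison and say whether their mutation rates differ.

One culture could be a jackpot, but equal growth gives me no reason to dismiss it. At this position I would actually expect around a fourfold increase. Partial uncapping can leave most cells dividing on schedule while a small fraction resects 70 kb or farther, and damage to the bare strand becomes mutations in those that recover.

Replication and a distant control will settle it. I will add mutant and parent strains with their only CAN1 at 100 kb, past the roughly 90 kb point where the effect should run out. That limit has thin support, from a single allele and arm, so I will move farther inward if the control is also raised.

All four strains get sixteen cultures at 30°C, with upkeep and selection at 23°C. I will convert each frequency f and final cell count N to a rate by iterating μ = f/ln(Nμ), then compare medians and 95% confidence intervals. If only the 47 kb site rises, I will look for Ddc1 foci and check that a rev3 deletion erases the difference.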